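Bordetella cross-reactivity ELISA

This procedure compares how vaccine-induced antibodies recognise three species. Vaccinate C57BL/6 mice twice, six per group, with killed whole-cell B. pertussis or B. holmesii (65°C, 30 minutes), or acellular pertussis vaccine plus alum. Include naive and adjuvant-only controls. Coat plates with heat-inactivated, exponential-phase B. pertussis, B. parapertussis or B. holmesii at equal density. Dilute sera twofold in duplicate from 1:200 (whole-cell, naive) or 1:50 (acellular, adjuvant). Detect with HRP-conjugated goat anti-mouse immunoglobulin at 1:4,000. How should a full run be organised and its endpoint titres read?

Five groups of six give 30 sera, and three coatings in duplicate make 180 dilution series. At 100 μL per well, each series needs 200 μL of starting dilution, so a mouse must supply about 6 μL of serum from 1:200 or 24 μL from 1:50. Both are easily obtained.

Range is the first possible limit. Eight twofold steps reach only 1:25,600 or 1:6,400, which strong homologous responses could exceed. Twelve reach 1:409,600 or 1:102,400 and should usually suffice. Saturation of the first wells is harmless because the endpoint lies in the dilute tail, where antigen and conjugate are in excess. The different starting dilutions change only the detection floor.

Timing is the second. Substrate develops in roughly 10–15 minutes, while filling 30 plates could take as long, so development should be staggered in small batches with equal times to stopping. Finally, equal bacterial density does not guarantee identical coating, but modest differences should shift titres by about one dilution, and comparisons between vaccine groups on the same coating are unaffected.

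The procedure can therefore run as written. Use one species per plate, with three sera in duplicate twelve-well rows, one reference serum row and one row of no-serum blanks. That makes ten plates per species, with groups spread across plates and each mouse tested on all three coatings the same day. Average the blank-corrected duplicates and take the endpoint as the reciprocal of the last dilution above a preset cutoff, such as the control mean plus three standard deviations at that dilution and on that coating, with a minimum absorbance of about 0.1. Use naive controls for whole-cell sera and adjuvant controls for acellular sera. Report negatives as below 200 or 50, and extend any series still positive in the last well. Compare geometric mean titres on each species, expressing cross-reactivity as each mouse's heterologous-to-homologous ratio, which measures binding rather than protection.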